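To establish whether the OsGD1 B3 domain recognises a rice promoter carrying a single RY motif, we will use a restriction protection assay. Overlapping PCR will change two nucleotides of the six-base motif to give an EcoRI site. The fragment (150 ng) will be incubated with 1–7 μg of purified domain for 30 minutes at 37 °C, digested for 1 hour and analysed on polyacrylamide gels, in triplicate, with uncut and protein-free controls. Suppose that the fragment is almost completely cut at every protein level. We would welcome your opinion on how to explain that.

Complete cutting means that the EcoRI site remained accessible, and the tempting inference is that OsGD1 does not recognise this promoter. The controls, however, show only that the DNA is intact and the enzyme works. Neither shows that the engineered fragment still contains a binding site.

The vulnerable step is the mutagenesis. The RY motif is CATGCA, and B3 domains read its bases directly. Changing two of the six to create GAATTC replaces a third of the recognition sequence, and there is no second motif to compensate. Protection would survive only if both substitutions were well tolerated, which is unlikely for such a short, conserved element.

Inactive protein, or dissociation during the hour of digestion, could also produce a negative result. The fragment is probably present at tens of nanomolar and the domain at several micromolar or more, so a modest active fraction should suffice for a good site. Rapid exchange could still let EcoRI through, but neither explanation is needed once the motif has been altered.

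The likeliest explanation is therefore that creating the restriction site destroyed the RY element, leaving binding to the natural promoter untested. The next experiment should be a gel shift comparing native and engineered fragments, with unlabelled competitors. Binding to the native fragment alone would confirm this explanation. If a protection assay is preferred, CATGCA should be kept intact, using an overlapping site such as SphI (GCATGC) or NsiI (ATGCAT), which requires at most one flanking change, alongside a control fragment lacking the motif.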